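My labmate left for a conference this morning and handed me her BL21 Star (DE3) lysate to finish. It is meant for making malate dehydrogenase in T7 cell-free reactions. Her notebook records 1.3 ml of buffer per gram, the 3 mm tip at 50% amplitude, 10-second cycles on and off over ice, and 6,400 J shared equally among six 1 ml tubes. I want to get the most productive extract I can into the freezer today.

Normally I would spin and freeze this strain, but that habit assumes about 540 J/ml. Her dose works out near 1,070 J/ml, where immediate freezing forfeits activity that a run-off incubation could recover.

So I will add DTT to 3 mM and centrifuge at 4°C and 12,000 × g for 10 minutes. The supernatant then spends an hour at 37°C, gets respun, and is flash-frozen. I cannot count on full recovery, so I will check enzyme yield against an untreated aliquot. For our next batch, I will choose energy and incubation together.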